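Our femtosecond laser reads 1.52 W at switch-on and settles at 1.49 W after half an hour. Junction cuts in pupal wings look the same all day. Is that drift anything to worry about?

No. A 2% drop that levels off within half an hour is normal warm-up, and your cuts are consistent. Let the laser settle before measuring power or calibrating, and carry on.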